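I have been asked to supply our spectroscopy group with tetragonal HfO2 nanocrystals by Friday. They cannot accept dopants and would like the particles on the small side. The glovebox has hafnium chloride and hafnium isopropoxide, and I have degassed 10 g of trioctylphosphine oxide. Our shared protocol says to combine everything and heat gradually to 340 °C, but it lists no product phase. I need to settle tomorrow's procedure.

That protocol would give me monoclinic rods, probably because nucleation begins while the mixture is still warming. I need the solvent at full temperature before any hafnium goes in.

I will premix 2 mmol of each solid in the glovebox and heat the solvent separately under argon. Either 340 or 390 °C gives tetragonal dots, so I will choose 390 °C for the slightly smaller size. Then I will tip in all the powder at once, with fast stirring, an argon counterflow, a shield, and venting into the hood. I will check the phase by diffraction before handing anything over.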